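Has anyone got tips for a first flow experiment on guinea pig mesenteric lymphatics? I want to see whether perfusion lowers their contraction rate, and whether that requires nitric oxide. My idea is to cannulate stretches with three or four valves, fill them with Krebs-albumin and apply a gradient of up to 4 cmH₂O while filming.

Include some two-valve pieces. In rat mesenteric vessels on roughly 100 µm pipettes, stretches as long as yours rarely slow at those gradients, whereas most two-valve pieces do, though other experimental differences may contribute. Guinea pigs need their own check, so compare both lengths before concluding that flow does nothing. Skip L-arginine supplements, since in rats they often let the slowing persist despite L-NAME. Choose the length that responds in plain solution, and test each vessel before and after 20–30 minutes with 100 µM L-NAME in the bath.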